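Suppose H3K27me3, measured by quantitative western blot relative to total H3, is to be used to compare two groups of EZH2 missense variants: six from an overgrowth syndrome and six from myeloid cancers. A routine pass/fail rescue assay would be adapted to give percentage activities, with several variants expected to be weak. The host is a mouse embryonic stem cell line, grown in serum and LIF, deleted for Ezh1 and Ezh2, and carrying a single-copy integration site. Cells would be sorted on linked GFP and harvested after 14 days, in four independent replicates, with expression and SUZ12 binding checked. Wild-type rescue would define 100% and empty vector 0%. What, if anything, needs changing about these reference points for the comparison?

I need the two anchors to bracket a range in which weak variants can be told apart. Starting at the bottom, residual EZH1 could blur zero, but both enzymes are deleted. Empty vector should therefore give only assay background, which is what I want to subtract.

Could wild type fail to restore a mark that has been completely lost? PRC2 can establish H3K27me3 without a pre-existing template, and 14 days allows many divisions for recovery. This is also a routine rescue assay, so I expect a usable upper anchor.

Could weak rescues differentiate or be overgrown, making the comparison one of cell states? Mouse ES cells can self-renew without PRC2 in serum and LIF, each construct has its own sorted population, and total H3 corrects for the amount of chromatin harvested. Single-copy integration limits dosage differences, while the expression and SUZ12 checks should expose unstable or poorly assembled proteins.

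I also wonder about a ceiling. Steady-state H3K27me3 need not scale with catalytic rate, so a mild defect could look nearly normal. Nor would a null host reveal interference with a wild-type allele. But the quantity being compared is each variant's ability to restore the mark by itself, and wild type remains the right reference for that. Nothing prevents a hyperactive variant from scoring above 100%.

That leaves the move from pass/fail to percentages. Weak variants will sit near background, but the western is quantitative, and four independent replicates with empty vector will show which can be distinguished from zero. Any that cannot will still count as severely impaired, on the same scale in both groups.

I would change neither reference point. I would go ahead with wild type as 100% and empty vector as 0%, reading the values as percentage restoration of H3K27me3.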